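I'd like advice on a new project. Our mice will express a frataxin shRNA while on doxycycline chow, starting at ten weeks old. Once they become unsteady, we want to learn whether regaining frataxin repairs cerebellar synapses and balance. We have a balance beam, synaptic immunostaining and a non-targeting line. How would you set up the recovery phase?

Start from the fact that your inducer acts on the same organelle as your target. Two insults to one system can cause damage that neither causes alone, so removing both together can't tell you which mattered.

Doxycycline suppresses mitochondrial translation. Plain chow might thus steady the deficient mice through drug relief, leave the non-targeting line unaffected, and exaggerate frataxin's effect. Experience elsewhere is mixed, so treat this as a possibility to test.

Keep the chow unchanged and deliver a recoded, shRNA-resistant cDNA in an AAV that reaches the affected neurons. Titrate towards normal frataxin levels, watching the heart for overexpression. Randomize unsteady mice to this or empty vector, and include a withdrawal arm to see whether the two routes agree. Over about twelve weeks, measure balance, frataxin, synaptic markers and neuron numbers. If only withdrawal helps, rule out poor delivery and vector toxicity before blaming doxycycline.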